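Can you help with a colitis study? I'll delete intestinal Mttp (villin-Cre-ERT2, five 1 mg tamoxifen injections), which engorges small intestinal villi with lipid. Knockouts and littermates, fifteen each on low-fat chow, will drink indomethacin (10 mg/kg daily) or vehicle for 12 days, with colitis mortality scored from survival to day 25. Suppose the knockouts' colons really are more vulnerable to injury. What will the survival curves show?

The curves will probably show heavy, early mortality in both indomethacin groups, with vehicle groups surviving, and they will not tell you whether the knockout colon is more vulnerable. Knockouts may die sooner, but the curves could also collapse together.

The difficulty is where the drug acts. Unlike DSS, which mainly injures the colon, indomethacin chiefly ulcerates the small intestine and stomach, with biliary recycling repeatedly exposing the small bowel. In mice, a single 10 mg/kg dose can produce ulcers. Repeating it daily is likely to cause bleeding, perforation and peritonitis, with many animals reaching humane endpoints within roughly a week.

Could those deaths be mistaken for colitis? Very easily, because the drug's main target is the very tissue your deletion has engorged with lipid. Any genotype difference could come from altered small-bowel injury, drug absorption or nutritional reserve. Littermates cannot correct for this, and low-fat chow reduces lipid loading without removing the defect. Colonic vulnerability could be real and contribute almost nothing to survival.

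I would switch to a piloted course of DSS, roughly 2–2.5% for five to seven days, after a tamoxifen washout. Use scheduled tissue collection, with colon length, blinded histology and disease activity as the outcomes, and record water intake. Examine the small intestine in the same animals to confirm that the injury is predominantly colonic.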